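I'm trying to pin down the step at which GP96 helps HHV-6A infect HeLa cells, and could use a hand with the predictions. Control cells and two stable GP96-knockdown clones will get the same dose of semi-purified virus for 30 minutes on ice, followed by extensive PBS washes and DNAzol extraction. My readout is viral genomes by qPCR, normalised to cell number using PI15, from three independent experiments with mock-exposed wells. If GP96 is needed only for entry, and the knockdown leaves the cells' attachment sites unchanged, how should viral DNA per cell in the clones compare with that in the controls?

Picture what a virion meets during your 30 minutes. It diffuses to a chilled cell and binds whatever attachment sites are available, which by your assumption are the same in controls and clones. Binding still works on ice, but endocytosis and membrane fusion are essentially stopped, so the virion waits at the surface. PBS removes free and loosely held particles, and DNAzol then lyses everything. There is no time for genome replication, so your qPCR counts attached genomes before the step that needs GP96.

The main thing I would consider is whether some virus enters anyway, letting the controls accumulate extra DNA. For that to matter, a sizeable fraction would have to enter, and entry would also have to increase the total retained, for example by protecting virus from washing. Moving an already bound genome inside does not itself change the count. Near 0°C, entry should be negligible, and brief handling is unlikely to change that. Pre-chill the cells, use ice-cold PBS and lyse straight after the last wash.

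Semi-purified virus may also contribute free DNA or particles stuck to the plastic, which mock-exposed wells won't reveal. This would have to make up much of the signal to hide a real binding difference. Extensive washing makes that unlikely, and a virus-exposed well without cells would show the contribution from plastic. In any case, equal background would not separate groups that bind equally.

You should expect about the same viral DNA per cell in both knockdown clones as in the controls, a ratio near 1 after PI15 normalisation, with all exposed samples well above mock. A reproducible drop in both clones would point to a contribution to attachment. To demonstrate the entry defect itself, bind on ice, warm to 37°C and strip the remaining surface virus with protease before extraction. That is where the clones should fall below the controls.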